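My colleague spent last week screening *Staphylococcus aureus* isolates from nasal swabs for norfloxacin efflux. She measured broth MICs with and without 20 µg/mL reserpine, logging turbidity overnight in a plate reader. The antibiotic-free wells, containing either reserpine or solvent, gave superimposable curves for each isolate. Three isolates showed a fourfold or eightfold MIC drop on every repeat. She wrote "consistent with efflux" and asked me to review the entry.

Her conclusion stands. This dose misleads when reserpine alone slows the organism, as it does in *Mycoplasma hyopneumoniae*, where one starts at 5 µg/mL and verifies normal growth. Her curves show that these staphylococci grow equally well with reserpine and with solvent, so that problem is absent and there is no reason to repeat the work at a lower dose. She should divide the MIC without reserpine by the MIC with it, as usual, and report reproducible ratios of four or more as support for efflux, without naming a pump.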